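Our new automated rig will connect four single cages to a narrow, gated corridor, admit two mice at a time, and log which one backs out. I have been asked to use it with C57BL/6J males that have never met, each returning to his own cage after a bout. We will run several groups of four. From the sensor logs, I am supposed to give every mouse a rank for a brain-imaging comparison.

Most people would let the rig run for a few days and sort by wins. But a log of random outcomes would sort too, and these mice will meet only in what amounts to a tube. In ordinary tube tests, such males still have unstable ranks after about a week, and steadier ones after home-cage resident-intruder encounters. Our rig may behave differently, so I'll build in a check.

I'll choose groupmates from separate litters, within two weeks in age and about two grams in weight. They'll live alone for about five days first and stay that way. Each pair will then meet in one partner's cage and later in the other's, under dim red light for 30 minutes to 1 hour. I should allow about six days for a group's twelve meetings, and weigh the mice throughout because they lose weight on this protocol.

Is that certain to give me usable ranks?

No. The evidence is limited and results differ from lab to lab. The reason for the change is also open. Territorial meetings might set up relationships, but passing time or any social contact could explain it. If we need to know whether the meetings mattered, I'll keep some groups corridor-only over the same period.

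After the meetings, I'll program the gates for two round robins per day, flipping the animals' order in the second, for at least seven days. My script will update Elo ratings after each bout. It will also score how well ranks survive from one round robin to the next and how reliably the same member of each pair wins. Setting both scores, over all groups, against simulated fifty-fifty bouts will show whether the procedure beats chance.

A group goes to imaging once its order is the same for at least four round robins running. Any other group gets no ranks from me, and I'll try another cycle of cage meetings and retest it.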